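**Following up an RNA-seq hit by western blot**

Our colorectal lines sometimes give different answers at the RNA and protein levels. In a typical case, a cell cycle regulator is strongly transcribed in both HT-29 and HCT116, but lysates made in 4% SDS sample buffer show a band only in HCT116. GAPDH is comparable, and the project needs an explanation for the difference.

Most people reach first for a proteasome inhibitor. However, SDS lysis may recover the target incompletely, and any accumulation below the detection limit will go unseen. Work in this order.

1. Make sample buffer with and without 300 mM NaCl, replacing 0.6 mL of water per 10 mL with 5 M stock. Salt can expose protein that SDS alone misses.
2. Lyse equal pellets of both lines in each buffer, sonicating and heating alike, so that salt is the only variable.
3. Blot equal cell equivalents together. Measure whole, unsaturated bands, because salt can warp lanes. Normalize to GAPDH, which controls for loading but cannot establish target recovery.
4. Repeat the comparison, since support for salt is qualitative and comes from a single protein. Verify any new band by knockdown to exclude cross-reaction.
5. Adopt salt for all samples if it helps, so that they remain comparable. Otherwise, retain the ordinary buffer and report the target as undetectable under the conditions tested.
6. Examine turnover last, if protein is still scarce relative to mRNA.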